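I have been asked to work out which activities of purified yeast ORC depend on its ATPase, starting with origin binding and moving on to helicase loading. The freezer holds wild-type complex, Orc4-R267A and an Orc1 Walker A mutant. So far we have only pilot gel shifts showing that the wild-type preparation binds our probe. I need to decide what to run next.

My first instinct is to treat R267A as ordinary ORC with hydrolysis switched off. But its normal footprints apply to mild conditions. In gel shifts at 150 mM KCl and 0.3 mg/ml competitor, ATP improves wild-type binding around sevenfold and does nothing for this mutant. I would end up blaming hydrolysis for a binding defect.

First, then, I will build the experiment around wild type with ATP and wild type with ATPγS, which should bind similarly. The analogue is hydrolysed slowly, so long incubations need a turnover check.

Second, I will put all three proteins through ATP, ATPγS and no nucleotide in my own buffer. The nucleotide-free tubes get apyrase before ORC. A probe with a disrupted ORC site will tell me whether weak bands are specific.

Third, I will quantify the single-ORC band as shifted/(shifted + free), setting wild type with ATP to 1 on each gel. Then I will divide each protein's binding with ATP by its binding without. Below saturation, a ratio near one means stimulation is gone.

Fourth, I will compare the two ways of blocking hydrolysis. If R267A fails where wild type with ATPγS works, I cannot put that down to missing hydrolysis.

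Fifth, for loading, I will titrate ORC and salt, covering 250–350 mM potassium glutamate. I expect R267A to suffer most at high salt, though it is not equivalent to Walker A and can load better when ORC is scarce. Good loading will not prove normal binding, since crowded DNA on beads may offset weak affinity. Nor can ATPγS isolate ORC's role here, because it also inhibits Cdc6 and Mcm2–7.

The evidence for the binding defect covers one origin, and salt and competitor have not been disentangled from assay format. My own controls will therefore decide whether the mutant is usable in a gentler buffer.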